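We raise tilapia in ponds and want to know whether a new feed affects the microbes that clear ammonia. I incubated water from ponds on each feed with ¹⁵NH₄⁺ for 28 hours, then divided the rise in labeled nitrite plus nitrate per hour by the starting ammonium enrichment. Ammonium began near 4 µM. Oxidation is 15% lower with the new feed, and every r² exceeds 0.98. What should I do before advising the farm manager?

Hold off on the advice, because a feed that speeds ammonium recycling could give this result without slowing oxidation. Recycled ammonium is unlabeled, so the oxidizers make progressively less labeled product. Your fits would hardly register it: an exponential halving of enrichment lowers the estimate by about 28% while leaving r² around 0.99.

1. Split water from each pond. Add 1 µM each of ¹⁵NH₄⁺ and unlabeled nitrite to half the bottles, and 1 µM each of ¹⁵NO₂⁻ and unlabeled ammonium to the rest.
2. Sample immediately and three more times for nitrite and nitrate concentrations and isotopes. Treat nitrate aliquots with sulfamic acid to destroy nitrite.
3. For bottles with labeled nitrite, compute nitrite oxidation as N = Δ[¹⁵NO₃⁻]/(f × Δt), where f is nitrite's average ¹⁵N fraction during the interval. Ammonia oxidation is Δ[¹⁴NO₂⁻]/Δt + (1 − f) × N, however ammonium is labeled.
4. Make sure nitrate gains the ¹⁵N that nitrite loses, because the calculation allows no other nitrite sources or sinks.
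5. If you can, monitor ammonium enrichment and recalculate using its time average.

Compare first-order rate constants too if ammonium is subsaturating or differs among ponds. If the 15% vanishes in the new estimates, you have no case that the feed slows oxidation.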